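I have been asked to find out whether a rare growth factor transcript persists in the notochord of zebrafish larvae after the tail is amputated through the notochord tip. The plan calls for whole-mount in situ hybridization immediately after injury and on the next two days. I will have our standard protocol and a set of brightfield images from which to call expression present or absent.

I should fix extra one-day larvae and cut the healed end off half of them after fixation. In Xenopus tails, qualitative evidence from two scarce transcripts shows that conditions staining a freshly cut notochord can leave a healed one faint, perhaps because the wound seals out reagents. That finding is from frogs, but my larvae also close their wounds, so I won't take a blank at face value.

Both halves will get our standard protocol, with antisense and sense probes. Larvae fixed straight after injury will tell me whether the run worked, though they can't vouch for detection a day later. Anything the sense probe also stains counts as background.

If both halves are faint, I'll develop longer first and keep low expression or real decline in mind. Any new digestion time gets worked out on healed fish, with matching sense controls. If both stain specifically, I'll leave the protocol alone. If only the recut fish stain specifically, I'll open every larva after fixation for the time course.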